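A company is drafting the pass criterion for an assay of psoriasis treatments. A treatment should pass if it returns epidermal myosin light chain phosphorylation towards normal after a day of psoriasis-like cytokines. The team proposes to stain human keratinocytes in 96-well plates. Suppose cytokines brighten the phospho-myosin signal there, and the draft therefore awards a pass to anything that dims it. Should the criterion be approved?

Question 1: What would this criterion reward?

It would reward the wrong direction. These cytokines raise phosphorylation in monolayers but lower it in reconstructed human epidermis.

Question 2: Would soft gels, junction scores or YAP repair it?

No. Monolayers still show the rise on soft gels, and both models show disrupted junctions and increased nuclear YAP.

Question 3: What should replace it?

Stain sections of stratified epidermis for mono- and diphosphorylated myosin light chain. Quantify background-subtracted intensity per field, and pass treatments that bring the cytokine-lowered signal back up towards untreated levels.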